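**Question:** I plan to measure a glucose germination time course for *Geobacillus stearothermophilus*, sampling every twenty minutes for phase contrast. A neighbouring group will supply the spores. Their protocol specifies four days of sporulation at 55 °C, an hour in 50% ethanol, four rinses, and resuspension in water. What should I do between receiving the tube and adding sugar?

**Best answer:** You are taking over processed material, and convention would have you add a temperature treatment of your own. Such steps can leave a preparation able to pass an easy test but unable to pass a demanding one. Frozen spores of a nematode parasite can still infect their favourite host while failing in a marginal one, probably through weakening in storage, although freezing and ageing haven't been separated.

For you, growth on rich agar is the easy test, and germination in buffered sugar is the demanding one. You could have viable spores and a flat time course, and wrongly blame the strain.

With *Geobacillus* and *Parageobacillus*, the known hazard is giving the standard 100 °C for 30 minutes to spores that have already had ethanol. Each treatment is an effective activation by itself, yet in that order they leave at most 5% germinated after four hours, rinses notwithstanding.

So use the tube as supplied, and label it "ethanol activated, do not heat shock". First incubate samples at 55 °C with and without 100 mM glucose. Score 100–150 spores at zero and four hours, counting both grey and dark ones, and start the detailed time course once you see a response.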